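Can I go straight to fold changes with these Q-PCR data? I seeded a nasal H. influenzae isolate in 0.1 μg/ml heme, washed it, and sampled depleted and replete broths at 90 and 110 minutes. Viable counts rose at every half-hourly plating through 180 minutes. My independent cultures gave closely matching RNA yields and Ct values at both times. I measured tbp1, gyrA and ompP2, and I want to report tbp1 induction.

Most people would use the ordinary 2^(−ΔΔCt) calculation, and that is right here. A low-heme seed becomes a concern when counts later fall, even modestly, because RNA taken at the peak may already be erratic. Your cells kept multiplying long after sampling, and your replicates agree, so you need no extra heme. At each time, subtract gyrA Ct from tbp1 Ct, then subtract the replete difference from the depleted one to get ΔΔCt. Report the fold change with its spread across cultures, and show ompP2 as the control expected to stay steady.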